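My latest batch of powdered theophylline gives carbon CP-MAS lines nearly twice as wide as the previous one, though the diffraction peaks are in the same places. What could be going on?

My best bet is the spectrometer setup, especially weaker proton decoupling or a misset magic angle. Rerun the old batch, or glycine, under identical conditions. If that is broad too, retune, recalibrate the decoupling, set the angle on KBr and check the shims on adamantane. Also compare acquisition times and applied line broadening.

If only the new batch is broad, suspect smaller or more disordered crystallites, which leave diffraction positions unchanged. Compare diffraction peak widths and look for an amorphous halo. Annealing or recrystallising a portion should sharpen the lines.

Damp powder can also detune the probe, so tune on that sample and check water loss by TGA. If it is dry and stays broad, check purity by solution NMR or HPLC.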